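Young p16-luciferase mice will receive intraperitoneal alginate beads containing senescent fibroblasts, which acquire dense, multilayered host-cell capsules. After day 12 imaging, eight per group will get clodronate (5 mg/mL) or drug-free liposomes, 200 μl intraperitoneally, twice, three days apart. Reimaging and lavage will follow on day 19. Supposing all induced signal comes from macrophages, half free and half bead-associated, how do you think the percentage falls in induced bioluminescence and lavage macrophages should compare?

Lavage macrophages should fall by a considerably larger percentage than induced bioluminescence. As a rough illustration, a 90% fall in lavage macrophages might accompany a fall of only about half in the signal.

Clodronate liposomes kill the cells that ingest them, so access matters. Free peritoneal macrophages are directly exposed to both doses. Liposomes penetrate dense cell layers poorly, so they should reach the surface of each capsule while largely sparing the macrophages deeper inside. Luciferin is a small molecule and can still reach those survivors, which will keep emitting light.

Lavage samples mainly the free population, whereas imaging detects both. Removing 90% of the free half and none of the bead-associated half would lower induced signal by 45%, relative to drug-free liposome controls. Killing in the outer capsule layers would increase that figure, and repopulation before day 19 would reduce both falls.

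Residual light would therefore not demonstrate a non-macrophage source. Recover the beads on day 19, image them and stain capsule sections for F4/80 to check for surviving macrophages.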